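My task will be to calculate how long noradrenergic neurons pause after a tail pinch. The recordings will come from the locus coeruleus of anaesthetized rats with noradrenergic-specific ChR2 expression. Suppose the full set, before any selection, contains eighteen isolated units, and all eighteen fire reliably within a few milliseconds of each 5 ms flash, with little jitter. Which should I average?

Every isolated unit already locks to the flash. Brief pulses cause trouble in rat locus coeruleus when slowly responding, opsin-expressing cells fail the test and get dropped. With such failures, I would provisionally accept responses to pulses of up to 1 s and, because labs' results differ, check that only labelled cells are excited.

Here nothing fails, so there is nothing for longer light to recover. Prompt, reliable locking is good evidence of tagging. I will count all eighteen as tagged and average their pauses.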